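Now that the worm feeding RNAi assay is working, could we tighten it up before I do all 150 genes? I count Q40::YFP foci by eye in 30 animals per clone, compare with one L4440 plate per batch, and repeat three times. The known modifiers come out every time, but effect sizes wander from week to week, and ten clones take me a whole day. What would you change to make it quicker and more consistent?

I would replace live counting with imaging and automated scoring, and tighten the staging, since Q40 foci accumulate quickly with age and a few hours can shift your effect sizes.

- Synchronize with a two-hour egg lay or a fixed L1 arrest, keep worms at 20°C, and score at the same elapsed time, while control counts are still rising.
- Standardize bacterial growth and induction, using 1 mM IPTG plates of similar age, ideally under two weeks old.
- Immobilize 20 to 30 worms per clone in about 5 mM levamisole in a multiwell plate and image at fixed, unsaturated settings. Count in Fiji or CellProfiler, checking first against about 50 animals scored by eye.
- Include three or four L4440 plates and two known modifiers per batch. Your single control plate currently passes its noise into every comparison.
- Express each clone relative to its batch's control mean, treating plates as the replicates.

Screen all 150 twice on different days in randomized batches of about 25, then give the best 20 or so three fresh, blinded repeats and sequence their inserts. Record body length from the images, because delayed development can masquerade as suppression.

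If automated counting struggles, photograph everything anyway and count coded images later, so the worms do not age while you score.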